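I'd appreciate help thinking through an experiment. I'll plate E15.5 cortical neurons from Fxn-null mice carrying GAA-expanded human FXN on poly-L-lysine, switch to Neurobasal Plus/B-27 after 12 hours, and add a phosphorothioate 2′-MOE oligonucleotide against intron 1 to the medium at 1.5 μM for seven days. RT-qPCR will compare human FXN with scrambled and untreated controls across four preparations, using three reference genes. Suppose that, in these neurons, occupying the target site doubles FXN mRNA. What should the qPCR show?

The straightforward expectation is about twice as much human FXN mRNA in treated neurons as in either control, which means a normalised Cq roughly one cycle earlier.

The main thing that could shrink that difference is delivery, since you are using no transfection reagent and the oligonucleotide must reach intron 1 in the nucleus. For that to hide the effect, uptake would have to be too weak or too slow to occupy much of the target. Your conditions make that unlikely. Primary cortical neurons take up phosphorothioate 2′-MOE oligonucleotides well from the medium, and low micromolar concentrations are the usual working range for this route. The chemistry resists nucleases, it reaches nuclear RNA, and the neurons do not dilute it by dividing. Seven days allows time both for accumulation and for FXN mRNA to approach its new level. Just maintain the concentration when you feed the cultures.

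A one-cycle shift is also comfortably measurable with three stable reference genes and technical replicates agreeing within roughly 0.2 cycles. Compare treated and control wells within each preparation, and analyse the ΔCq values with the four preparations as your replicates, so that baseline differences between cultures cancel.

The straightforward expectation holds. You should see human FXN rise approximately twofold, with some scatter between preparations, while the scrambled control stays close to untreated.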